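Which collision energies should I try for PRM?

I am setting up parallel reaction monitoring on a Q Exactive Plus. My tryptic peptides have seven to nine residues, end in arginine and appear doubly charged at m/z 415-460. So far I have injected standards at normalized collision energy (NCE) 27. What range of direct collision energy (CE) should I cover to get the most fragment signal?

Best answer: A search around the converted NCE, about CE 21, would probably leave you with nearly twice the energy you need. Such peptides usually do best at 10-12, probably because they cleave easily and extra energy destroys useful fragments. Begin at 10, the instrument's minimum, and add 2 per injection until the summed fragment area clearly falls. You may see only a decline. If so, use 10 and report the maximum as lying at the instrument limit. This guidance rests on few peptides, so plot each of yours.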